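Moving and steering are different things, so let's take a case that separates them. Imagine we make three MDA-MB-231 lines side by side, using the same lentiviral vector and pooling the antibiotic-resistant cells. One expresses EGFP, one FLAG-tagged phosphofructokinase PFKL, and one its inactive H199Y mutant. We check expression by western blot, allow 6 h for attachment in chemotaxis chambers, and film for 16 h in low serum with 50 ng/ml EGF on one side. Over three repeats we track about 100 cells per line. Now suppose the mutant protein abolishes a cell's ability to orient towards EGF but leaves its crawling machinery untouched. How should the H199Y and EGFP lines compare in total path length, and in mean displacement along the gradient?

Path length adds up every step regardless of direction, whereas displacement along the gradient lets steps towards and away from EGF cancel. A cell that crawls normally but cannot steer keeps the first and, on average, loses the second.

If this comparison misled you despite good blots, I would look first at the pooling. A western reports average expression, so it could hide resistant cells that make too little mutant protein and still steer. If a fifth of the pool did so, you would retain roughly a fifth of the control displacement. To conceal the defect, most cells would have to escape, which is unlikely in a freshly selected pool with good expression. FLAG staining would resolve any residual bias.

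Transduction and selection could also alter migration, but your EGFP cells undergo both alongside the others, and pooling averages over integration sites. A shared effect would have to nearly eliminate movement or EGF sensing to erase the contrast, and nothing here suggests that. The wild-type line additionally covers the effect of extra tagged PFKL.

You should see similar total path lengths in the H199Y and EGFP lines. Mean displacement along the gradient should be positive for EGFP and close to zero for H199Y. Individual mutant cells will still finish well away from their starting points, but their endpoints will scatter in all directions, while the EGFP endpoints shift towards EGF.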